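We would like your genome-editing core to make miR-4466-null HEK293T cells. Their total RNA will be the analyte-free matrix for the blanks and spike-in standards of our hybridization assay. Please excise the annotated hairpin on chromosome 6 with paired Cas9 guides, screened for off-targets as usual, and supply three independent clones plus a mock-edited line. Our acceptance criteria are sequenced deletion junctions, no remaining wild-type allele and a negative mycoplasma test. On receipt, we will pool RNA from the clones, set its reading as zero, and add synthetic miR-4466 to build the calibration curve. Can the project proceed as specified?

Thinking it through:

What will the deletion remove? It removes RNA made from the annotated hairpin. Junction sequencing and loss of the wild-type allele should establish that, even with the extra chromosome copies in HEK293T. Three clones and guide screening make editing artifacts a small concern.

But what stays in the RNA you extract? Mostly ribosomal RNA, along with its precursors and fragments. Does that matter for this target? I think so. The annotated miR-4466 is very short and almost entirely G and C. Human 28S expansion segments and ribosomal precursor spacers are full of similar runs. Much of what is measured as miR-4466 could therefore come from ribosomal fragments, though findings on a ribosomal source for such microRNAs differ from lab to lab. I cannot confirm an exact match from memory, but such a GC-rich probe could bind a near match too.

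Would the usual off-target screen notice? No, it checks where the guides cut. It says nothing about other sources of the mature sequence. Ribosomal repeats are also poorly represented in standard genome assemblies. The clones could pass every criterion and keep most of their signal.

What happens when you call that reading zero? Any remaining target is subtracted from every sample. Low samples could read negative, and the detection limit would be misleading. Pooling would not help, because every clone shares the source. Nor could we delete hundreds of essential ribosomal repeats.

I would not proceed as specified. I think there is a substantial risk that this knockout will not give you analyte-free RNA. Before any editing, I would search the mature sequence and probe target against the full ribosomal repeat and a complete human assembly, allowing mismatches. If that finds a convincing second source, I would use a synthetic matrix instead. Otherwise, I would make the clones and accept them only if their RNA reads like a target-free carrier blank in your assay.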